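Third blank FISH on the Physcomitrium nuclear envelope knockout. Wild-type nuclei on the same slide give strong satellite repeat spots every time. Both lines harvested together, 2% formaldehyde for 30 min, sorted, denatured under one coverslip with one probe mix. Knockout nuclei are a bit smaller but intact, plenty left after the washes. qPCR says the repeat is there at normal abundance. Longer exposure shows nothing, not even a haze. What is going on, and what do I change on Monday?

My best bet is that 2% formaldehyde is too much for the knockout. Fixation that suits wild type can abolish signal in a nuclear envelope mutant, even at an abundant repeat, possibly by hindering probe access or denaturation. The wild type clears the probe, and qPCR shows the repeat is there. Less likely, the knockout chromatin needs stronger denaturation, or the weakened envelope lets DNA escape during processing.

On Monday, fix both lines in 0.1%, 0.3% and 1% formaldehyde alongside your usual 2%, all for 30 minutes. I would favour 0.1% (125 µl of 16% stock in 20 ml), though it needs testing in your moss. Choose one concentration that gives high, comparable detection, preserves nuclear size and shape in both lines, and keeps the usual wild-type pattern.

As a fallback, give spare slides 0.5% Triton X-100 for 10 minutes, then try pepsin at 50 µg/ml in 10 mM HCl at 37 °C for 0, 2 and 5 minutes. Postfix only the digested slides, in 1% formaldehyde for 5 minutes, since refixing could suppress the signal again. Denature one extra slide about 5 °C hotter, and keep wild type on every slide.

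Rescue by lighter fixation or pepsin points to crosslinking, while rescue by heat alone points to denaturation. Include a short labelled telomere oligo in another colour, because if only that works, you should shorten your satellite probe. Also compare DAPI intensity before and after processing. A disproportionate drop in the knockout suggests DNA loss, which calls for postfixing and gentler denaturation.

If everything stays blank, make spreads from tissue fixed in 3:1 ethanol and acetic acid, which avoids crosslinking at the cost of 3D structure.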